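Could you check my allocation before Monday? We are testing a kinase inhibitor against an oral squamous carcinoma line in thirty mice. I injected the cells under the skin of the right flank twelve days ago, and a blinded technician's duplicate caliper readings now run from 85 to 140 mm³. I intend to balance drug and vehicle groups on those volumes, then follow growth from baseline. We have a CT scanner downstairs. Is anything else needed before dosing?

Go ahead and randomize on your caliper volumes. Calculate length × width²/2, rank the mice, and randomly assign one of each consecutive pair to drug and the other to vehicle.

Readings around 100 mm³ are misleading when a tumor is buried in cheek muscle, because normal tissue can account for almost the entire measurement. That situation calls for imaged baselines. Your cells are oral in origin, but they are growing under flank skin, where the calipers can bracket the nodule itself. You can skip the scanner, keep the technician blinded and analyze growth as intended.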